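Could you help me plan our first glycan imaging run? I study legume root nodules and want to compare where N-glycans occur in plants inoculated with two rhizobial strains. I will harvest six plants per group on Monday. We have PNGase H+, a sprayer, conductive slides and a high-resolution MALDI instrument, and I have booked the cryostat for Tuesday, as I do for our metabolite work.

Swap that booking for a paraffin microtome later on. Unfixed cryosections may give you no N-glycans at all, probably because the glycoproteins are lost or inaccessible, whereas you can hope for a couple of dozen compositions from fixed tissue.

On Monday, put the nodules into 10% formalin for 24 hours. Rinse, dehydrate through ethanol, clear in xylene and embed in paraffin. Place 7 µm sections from both groups on the same conductive slide, then bake, dewax and rehydrate them.

After 30 minutes of steaming in citraconic buffer near pH 3, desiccate the slide without exchanging the buffer for water. Your enzyme works best around pH 2.6 and needs that acidity. Spray it at about 100 U/mL, keep the slide humid for two hours at 37°C, apply CHCA and image in positive mode.

This advice rests on limited evidence, and experience differs between labs. Before committing both groups, confirm that a spare section shows xylosylated and core-fucosylated glycans confined to the tissue.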